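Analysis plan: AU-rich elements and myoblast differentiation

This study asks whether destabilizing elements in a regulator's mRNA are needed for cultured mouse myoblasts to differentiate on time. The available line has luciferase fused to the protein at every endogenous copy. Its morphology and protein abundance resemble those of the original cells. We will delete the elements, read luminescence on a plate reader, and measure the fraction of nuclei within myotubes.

Design. Identical deletions will be made in luciferase and untagged cells, with several independent clones of each and both parents as controls. Normal morphology and abundance do not establish full activity. A partly weakened fusion could rise substantially without disturbing differentiation, so the luciferase clones alone cannot support a negative conclusion.

Primary outcome. We will compare the fraction of nuclei in myotubes between untagged deletion clones and their parent. The corresponding tagged comparison will run alongside as a secondary outcome.

Expression. Fold derepression will be background-subtracted luminescence per nucleus in tagged mutants divided by that in their parent, at a matched differentiation stage. RT-qPCR will test whether mRNA changes similarly in both backgrounds.

Interpretation. Comparable derepression with a smaller defect in tagged cells will be read as probable tag interference. We will also assay a direct target in both parents. Masking is not established for this fusion, and later phenotyping may use it if a moderate allele affects both backgrounds equally. Agreement under extreme overexpression will not qualify.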